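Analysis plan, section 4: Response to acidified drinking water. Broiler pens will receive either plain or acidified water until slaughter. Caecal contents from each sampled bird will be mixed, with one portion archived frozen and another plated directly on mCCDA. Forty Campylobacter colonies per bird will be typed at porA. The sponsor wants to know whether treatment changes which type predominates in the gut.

Predominance will be determined by deep porA amplicon sequencing of bead-beaten caecal material, with treatments compared at pen level. A sweep of each entire plate, including confluent growth, will be sequenced alongside to establish culturability.

Colony results will neither define this endpoint nor limit undetected types. Even without enrichment, forty matching picks can miss a co-dominant type on that plate and represent only about a fifth of direct reads, creating or concealing an apparent treatment effect. Additional picks retain this bias. Because PCR may also distort proportions, a known mixture will be included.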